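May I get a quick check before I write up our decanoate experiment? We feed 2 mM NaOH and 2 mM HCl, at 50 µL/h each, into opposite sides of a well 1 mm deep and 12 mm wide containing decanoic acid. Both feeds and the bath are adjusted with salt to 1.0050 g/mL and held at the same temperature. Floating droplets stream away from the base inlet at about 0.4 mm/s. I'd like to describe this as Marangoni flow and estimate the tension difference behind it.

Go ahead. That interpretation becomes unsafe when concentrated feeds differ in density from each other or the bath, because they can circulate the liquid without surfactant. Yours are density-matched, and millimolar neutralisation generates negligible heat and salt contrast. Pumping contributes only about 1 µm/s, far below your speed.

Measure the mean surface speed u away from the inlets and use Δγ = 4μLu/h, with viscosity μ, width L and depth h. Your values give roughly 0.02 mN/m. Report this as an approximate effective difference across the well.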